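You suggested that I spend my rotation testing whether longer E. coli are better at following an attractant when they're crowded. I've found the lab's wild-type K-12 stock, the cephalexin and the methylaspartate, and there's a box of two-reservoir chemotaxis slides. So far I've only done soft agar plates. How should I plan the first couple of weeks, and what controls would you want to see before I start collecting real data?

I'd spend week one getting reproducible swimmers of two lengths, and week two measuring dilute chemotaxis before trying crowds. Grow cells from the edge of a soft agar ring in tryptone broth at 30 °C to an OD600 of about 0.5. Give parallel flasks 10 to 20 µg/mL cephalexin for the last 0, 30, 60 or 90 minutes, and choose a treatment that doubles length while preserving speed. Wash gently, at about 1,500 g, into 10 mM potassium phosphate at pH 7 with 0.1 mM EDTA, 67 mM NaCl and 0.01% Tween 80. Include about 50 mM glucose throughout so that dense samples keep swimming as oxygen falls.

That same week, concentrate both lengths to your highest planned density and watch for as long as a full run will take. Many K-12 strains clump through the adhesin antigen 43, and cephalexin can make this much worse even when single cells swim normally, mimicking a crowding effect. If clumps survive gentle dilution, use a Δflu strain, which lacks the adhesin, for both lengths. Check that it matches its parent in chemotaxis and collective motion when untreated, and stays motile and dispersed when elongated. Ask around for one now, along with a ΔcheY strain and a GFP plasmid.

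In week two, practise filling the slides with fluorescein to learn how long the gradient takes to settle, often an hour or more. Then try 0 versus 1 mM methylaspartate, with equal cell densities on both sides. Track at mid-height and measure drift up the gradient. Once that repeats, pilot ODs of 0.1, 1, 10 and 30, with a small fluorescent minority for tracking.

Before real data, I'd want to see no drift without a gradient, reversed drift when you swap the reservoirs, and no response from ΔcheY. Beads in a cell-free slide will reveal leaks or unwanted flow. Measure length and speed before and after each run, since cells can resume dividing once cephalexin is removed.

Compare lengths at matched volume fraction. Divide drift by swimming speed squared, since crowding can change speed, then normalise each length to its own dilute value. You're ready when the dilute results agree across three separate days and dense samples stay free of clumps.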